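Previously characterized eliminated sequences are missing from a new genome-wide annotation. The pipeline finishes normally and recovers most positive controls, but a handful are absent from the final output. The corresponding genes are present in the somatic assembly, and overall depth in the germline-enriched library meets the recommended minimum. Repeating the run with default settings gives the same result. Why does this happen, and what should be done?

Most likely those loci are being lost at a mapping or filtering step, which an identical rerun would repeat. Trace each through the alignments, raw candidates and filtered calls to see where it disappears, after confirming its coordinates by aligning the known flanks to your assembly.

If it appears as a candidate, check which filter removed it. Length limits, support thresholds and boundary motif requirements can all reject real elements. Relax only the responsible setting. Occasionally, two precisely excised, TA-bounded elements a few bases apart align as one and fail the boundary filter, so if the candidate is longer than expected, first test whether two deletions restore the somatic sequence exactly.

If it never becomes a candidate, inspect the local reads. Low mapping quality suggests paralogs or repeats, while clipped reads with no assembled insert suggest an element too long to reconstruct. Map to a reference containing the known germline sequence to recover either. Few supporting reads suggest a local coverage dip or somatic contamination, both of which overall depth hides, and call for deeper or purer germline data.

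Also search the somatic assembly for the element itself. If it was retained there, an insertion caller has nothing to find, so look for deletions in somatic reads or correct the reference. Search within larger calls too, since a nested element leaves no somatic junction of its own.

When no reads support an element, use PCR with one internal and one flanking primer, since your strain may lack it. Add verified cases with a manual flag and report control recovery before those additions, because similar unknown elements are probably missing too.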